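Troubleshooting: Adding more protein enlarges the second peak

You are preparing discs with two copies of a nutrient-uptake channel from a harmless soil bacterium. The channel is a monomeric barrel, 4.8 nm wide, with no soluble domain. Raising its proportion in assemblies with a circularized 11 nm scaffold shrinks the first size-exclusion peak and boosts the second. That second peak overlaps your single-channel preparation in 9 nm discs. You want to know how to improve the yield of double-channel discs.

The telling detail is that two barrels measure 9.6 nm side by side, more than the roughly 9 nm of bilayer available. You may already be making the discs you want. With its perimeter capped, a disc accommodates the extra channel by holding less lipid and turning oval. It can then trail the single-channel form and run alongside discs built from a shorter scaffold.

Before changing the recipe, calculate the lipid displaced per barrel as 2P/0.6, where P is the full footprint in nm². At about 18 nm², each barrel excludes some 60 lipids, or around 40 kDa. A total mass measurement could easily miss that exchange.

Save the two peaks in separate tubes and treat the second as the likely double. Run each beside known amounts of channel and scaffold, convert band intensities to moles, and double the channel-to-scaffold ratio. Then count barrels in cryo-EM averages, because late elution of pairs is not a proven general rule. Image the 9 nm preparation too, as it may be smaller than its nominal size.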